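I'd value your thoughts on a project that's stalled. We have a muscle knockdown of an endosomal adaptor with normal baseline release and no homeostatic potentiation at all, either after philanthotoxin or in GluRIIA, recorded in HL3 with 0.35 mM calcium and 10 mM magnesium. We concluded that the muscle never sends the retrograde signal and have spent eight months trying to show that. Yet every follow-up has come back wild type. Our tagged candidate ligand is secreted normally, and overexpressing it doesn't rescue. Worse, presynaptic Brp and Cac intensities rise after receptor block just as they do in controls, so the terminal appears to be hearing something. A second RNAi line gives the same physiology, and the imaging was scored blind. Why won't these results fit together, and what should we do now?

I think the results conflict because the original conclusion is probably wrong. Absent potentiation doesn't establish an absent signal, and the Brp and Cac increases suggest that a message arrives. With two RNAi lines and blind scoring, I'd trust both observations and pause the ligand work.

My first bet is that potentiation is induced normally but can't be expressed in your recording conditions. Both assays used 0.35 mM calcium, and a complete block there can vanish at physiological levels, even in a muscle knockdown with normal baseline release. Record knockdown and driver controls, with and without philanthotoxin, at 0.35, 0.75 and 1.5 mM calcium, keeping magnesium fixed. Use two-electrode voltage clamp to avoid nonlinear summation, aim for ten to twelve muscles per group, and confirm the key result in GluRIIA.

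If compensation returns, incubate with toxin at 0.35 mM, switch to 1.5 mM and record immediately, since induction takes only seconds to minutes. Then do the reverse. If compensation follows the recording calcium, that argues that induction is intact and losing the adaptor makes expression sensitive to calcium, and that becomes your paper.

The block may persist throughout, as it does in some mutants. Then the next possibility is that structural remodelling occurs but a second step fails. The adaptor could traffic another signal, or an adhesion or matrix protein, needed to turn extra active zone material into release. Measure the readily releasable pool with 30 stimuli at 60 Hz in 3 mM calcium, and image presynaptic calcium, since more Cac needn't mean more influx. If both rise normally, test coupling with EGTA-AM. Let that result guide which cargo you pursue, bearing in mind that you've only tested one ligand.

Less likely, the defect is developmental or arises outside the muscle, since two hairpins sharing a driver also share its expression pattern. Try a second muscle driver and RNAi-resistant rescue, then restrict knockdown to late larvae with Gal80ts.

Start those crosses now, but give the next month to the calcium series. Even a complete block leaves you with an interesting result, a muscle protein that separates active zone remodelling from potentiation, and much of your eight months becomes supporting evidence.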